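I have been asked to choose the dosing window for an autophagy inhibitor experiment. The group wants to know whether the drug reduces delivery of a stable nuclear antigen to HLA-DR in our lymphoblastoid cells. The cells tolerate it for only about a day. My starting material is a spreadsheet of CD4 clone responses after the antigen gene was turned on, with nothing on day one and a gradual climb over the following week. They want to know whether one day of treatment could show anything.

The window depends on how fast epitopes are replaced in established cells. This spreadsheet includes the days spent accumulating protein, so it could make me reject a workable experiment. Simply drugging presenting cells would also leave old complexes masking any effect.

I need to erase those complexes first. Class II can be stripped from these cells, given a long, cold exposure. I'll wash fully induced cells in PBS, hold them for 20 minutes on ice in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, neutralise with excess medium, wash and reculture.

I'll sample from time zero through several days, alongside unstripped cells, fixing in 1% paraformaldehyde and quenching in 0.2 M glycine for 10 minutes each. With the clone below saturation, recovery is (stripped − background)/(unstripped − background), where antigen-negative cells supply background.

Few epitopes have been tested this way, so I need a near-zero start, good viability and a response to added peptide. If recovery is clear within a day, I'll apply the inhibitor over that interval after stripping.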